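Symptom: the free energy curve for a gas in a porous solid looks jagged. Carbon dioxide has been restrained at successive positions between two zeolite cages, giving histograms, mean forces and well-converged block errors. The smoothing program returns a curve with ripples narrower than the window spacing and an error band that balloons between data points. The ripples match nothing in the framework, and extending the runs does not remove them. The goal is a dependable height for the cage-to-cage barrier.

Likely cause: If the program learns a Gaussian process kernel while holding noise at the block errors, its length scale may have collapsed. Those errors exclude kernel mismatch, so the fit bends to follow discrepancies it should tolerate. Longer runs reduce the errors while the mismatch remains.

Remedy: Make the noise part of the inference.

1. Replace the fixed variances with two unknowns, giving C = K + blockdiag(σf²I, σd²I). K is the kernel's value and derivative covariance, σf covers histogram free energies, and σd covers forces.
2. Eliminate window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H records window membership for histogram values and is zero otherwise.
3. Score observations y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors, using broad normals on the logarithms of both noises, the length scale and the amplitude.
4. Sample all four with No-U-Turn chains until R̂ falls below 1.01 and effective sample sizes pass 200, then average the predicted curves.

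Verification: Expect a longer length scale and noise exceeding the block errors. This remedy has not been tested widely, so compare it with weighted histogram analysis in well-sampled regions.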